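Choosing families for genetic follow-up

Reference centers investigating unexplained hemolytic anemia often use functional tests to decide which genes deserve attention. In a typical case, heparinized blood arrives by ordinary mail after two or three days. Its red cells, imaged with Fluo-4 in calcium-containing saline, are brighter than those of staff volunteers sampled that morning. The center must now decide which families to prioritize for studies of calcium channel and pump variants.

These readings cannot yet support that choice, since healthy blood mailed this way can also look bright. Warm cells use up glucose, lose ATP and admit more calcium, and they probably expel it less effectively too.

Request new specimens in properly filled citrate-phosphate-dextrose-adenine (CPDA) tubes, cooled without delay and sent at 4°C, insulated from the cold packs. A healthy donor's tube should make the same journey. Cold and nutrients protect the cells, and the temporary chelation has little effect on the eventual baseline. Wash and load with glucose and calcium present, then image at a fixed time after fluorescence has leveled off. Check for hemolysis, since the most abnormal cells may have burst.

Not all laboratories find the same stability. Before selecting families, store patient and control blood under shipping conditions, with occasional shaking, and divide the readings at 24, 48 and 72 hours by each donor's fresh value. Accept only delays with drift well below the abnormality sought. Cold-sensitive conditions such as cryohydrocytosis require their own validation, and patients with unstable cells should attend in person.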